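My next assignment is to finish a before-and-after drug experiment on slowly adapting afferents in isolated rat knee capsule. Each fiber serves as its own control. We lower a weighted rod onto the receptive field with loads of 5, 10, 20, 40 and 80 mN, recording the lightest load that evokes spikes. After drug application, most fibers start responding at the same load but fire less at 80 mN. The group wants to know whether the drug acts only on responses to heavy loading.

Our loads double, so a threshold could climb from 11 to 19 mN and read 20 both times. Pairing cannot recover what that rounding discards.

I will use a feedback-controlled probe to raise force continuously and take the force at the first spike, keeping spot, tip and rate constant before and after dosing. I can call the effect selective only if the paired ratio's confidence interval excludes a meaningful shift. Since evidence for the ramp's advantage is indirect, I will also test those fibers with the weights.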